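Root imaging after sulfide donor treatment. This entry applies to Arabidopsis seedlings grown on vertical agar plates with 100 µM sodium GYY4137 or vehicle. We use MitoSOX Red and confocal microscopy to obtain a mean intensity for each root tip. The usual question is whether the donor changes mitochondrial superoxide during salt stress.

A quick experiment with both reagents together could credit the donor with protection when it had only disabled the dye. On nematode agar, 100 µM sodium GYY4137 can quench 10 µM MitoSOX. This rests on little evidence, and the procedure below needs piloting in roots.

1. Incubate plant-free medium with donor or vehicle, with and without dye, and compare color and fluorescence. Differences here cannot come from roots.
2. Repeat in buffer with xanthine and xanthine oxidase, since the probe is dim until oxidized. Subtract each dye-free blank from its dyed partner, then divide donor by vehicle. A quotient reliably under one disqualifies joint exposure.
3. Treat seedlings without dye, rinse three times, and stain in donor-free solution. This matters most, because it offers every root the same working probe.
4. Stain briefly in darkness and fix the imaging settings, because the response may fade and intensities must be comparable.
5. Dip spare controls in donor before rinsing to reveal surface carryover.
6. Verify decreases with membrane potential and a separate redox sensor, because depolarization or absorbed donor could also dim roots.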